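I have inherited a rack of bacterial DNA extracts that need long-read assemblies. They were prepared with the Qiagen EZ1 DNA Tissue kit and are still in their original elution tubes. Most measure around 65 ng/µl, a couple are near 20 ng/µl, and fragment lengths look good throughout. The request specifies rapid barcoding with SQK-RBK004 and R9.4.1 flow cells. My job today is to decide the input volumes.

My instinct is to pipette about 6 µl to reach the recommended 400 ng, but that also means 6 µl of EZ1 buffer. Anything over 2 µl is said to inhibit this preparation, possibly because of azide. Good concentration and length readings would give me no warning of it.

I will therefore fix the volume and see what mass follows. The typical tube supplies 130 ng in 2 µl, and around 125 ng can close a chromosome. Those samples just get 5.5 µl of nuclease-free water added to that aliquot. A low A260/230 alone would not change my mind, since this buffer depresses it.

The weak tubes would supply only 40 ng. For those, I will use 1× AMPure beads, flick to mix, elute in about 20 µl of water and measure again. Then I can take up to 7.5 µl, aiming for 400 ng.

I want 50× or more per barcode. Since the inhibition is unconfirmed, I will also barcode one extract at 2, 4 and 6 µl alongside a cleaned portion.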